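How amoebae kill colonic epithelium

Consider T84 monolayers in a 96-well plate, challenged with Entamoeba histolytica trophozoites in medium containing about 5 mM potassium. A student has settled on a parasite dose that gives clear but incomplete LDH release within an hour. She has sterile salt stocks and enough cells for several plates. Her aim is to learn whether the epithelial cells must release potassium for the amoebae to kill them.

She should find how much of each salt is needed for half-maximal protection, its IC50. Simply comparing 50 mM additions would be risky, since sodium or choline chloride may then spare most cells and conceal a severalfold advantage for potassium.

A suitable plate contains KCl, NaCl and choline chloride at 0, 1.56, 3.13, 6.25, 12.5, 25 and 50 mM added, plus potassium sulfate at half these values. Trophozoites follow immediately. Matching wells without them supply the one-hour blanks and identify damaging doses for exclusion.

Blank-corrected killing, as a percentage of the zero-addition value, is fitted to B + (100 − B)/(1 + (c/IC50)^h). Here c denotes added cation, B residual killing and h steepness. She reports plateaus and confidence intervals, looking for two similar potassium curves with both controls reliably shifted to higher doses. If the shapes are alike, later experiments can use the geometric mean of the IC50s for KCl and its nearest control.

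Because the trophozoites share the medium, she must still silence epithelial channels and show that potassium falls before lysis. Thallium flux can reveal whether the controls also dampen channel activation.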